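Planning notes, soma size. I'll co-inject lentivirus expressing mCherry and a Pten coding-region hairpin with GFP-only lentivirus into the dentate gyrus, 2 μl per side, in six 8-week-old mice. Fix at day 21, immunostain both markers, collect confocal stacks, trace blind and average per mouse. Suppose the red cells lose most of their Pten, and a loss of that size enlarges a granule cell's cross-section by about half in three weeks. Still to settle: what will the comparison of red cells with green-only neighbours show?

Pten restrains PI3K–Akt–mTOR signalling, so its loss drives growth within the affected cell. Green-only neighbours retain their Pten and share the injection, local environment, fixation and staining, making them a good baseline. Cells carrying both viruses have the hairpin and belong with the red group.

Could the hairpin alter size by silencing something else? It may lower some unintended transcripts, but changing this prediction would require an effect on growth comparable to that of losing most of a major growth suppressor. Nothing here suggests one. The knockdown is taken as effective, and that loss is already sufficient to produce the stated enlargement, so an off-target effect is no reason to revise the expected result.

Three weeks matches the time allowed for that growth. An area ratio of 1.5 corresponds to about a 22% increase in diameter, or roughly 2 μm on a 10 μm soma, which confocal tracing will readily resolve. Individual cells will overlap in size, but averaging should reveal the shift. Combine both hemispheres into one red mean and one green-only mean per mouse, then analyse the six pairs.

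Expected result: red granule cells will have somata about 50% larger in cross-sectional area than their green-only neighbours, for example roughly 120 μm² against a baseline of 80 μm², probably with the same direction of difference in all six mice.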